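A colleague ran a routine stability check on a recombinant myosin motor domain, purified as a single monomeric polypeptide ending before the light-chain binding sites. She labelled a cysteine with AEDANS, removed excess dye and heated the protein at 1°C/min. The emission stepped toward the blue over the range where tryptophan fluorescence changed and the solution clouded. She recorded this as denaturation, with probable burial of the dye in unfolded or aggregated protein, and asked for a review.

Her interpretation is reasonable. A blue step needs extra care when the dye sits on a subunit that can leave a noncovalent complex. An essential light chain labelled with AEDANS, for instance, can emit bluer after leaving the myosin heavy chain, so that experiment needs a spectrum of the free subunit. Her construct is one monomeric polypeptide with the dye covalently attached. It has no partner to leave, and its starting spectrum already represents the protein on its own.

She can proceed with the ordinary analysis. With excitation at 365 nm, she should take I450/I535 at each temperature and scale it from zero to one between the baselines. Fitting P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] then gives the midpoint, T0.5, and the width, d.

The midpoint should be reported as an apparent denaturation temperature together with the heating rate, because irreversible transitions depend on scan speed. Her phrase "unfolded or aggregated" should stay, since these measurements do not separate the two. No dissociation control is needed.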